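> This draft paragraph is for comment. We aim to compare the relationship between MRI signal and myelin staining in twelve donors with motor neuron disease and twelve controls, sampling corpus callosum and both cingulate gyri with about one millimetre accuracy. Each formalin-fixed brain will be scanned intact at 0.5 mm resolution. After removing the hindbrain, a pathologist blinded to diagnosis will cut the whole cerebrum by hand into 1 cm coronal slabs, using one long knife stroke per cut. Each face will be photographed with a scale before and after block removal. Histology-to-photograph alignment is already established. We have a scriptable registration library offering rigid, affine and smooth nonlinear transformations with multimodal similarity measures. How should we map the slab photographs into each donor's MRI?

The obvious approach is to find the best oblique MRI plane for each photograph and then apply a smooth two-dimensional warp. Whether that reaches one millimetre depends on what happens to the tissue between scanning and photography.

Fixation shrinkage is of little concern, since the brain is scanned already fixed. Uneven slab thickness and tilted cuts are absorbed by fitting each face separately, and block removal is covered by the earlier photograph.

Flatness is more doubtful. A single stroke avoids saw steps, but fixed brain yields under the knife and settles on the bench. A face that looks flat may therefore correspond to a curved surface in the MRI, plausibly departing from a plane by a millimetre or more. No in-plane warp can recover anatomy from the wrong depth, although a smooth three-dimensional deformation can.

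Smoothness itself then needs testing, because it assumes that neighbouring points move together. Anatomically, the two cingulate gyri face each other across the interhemispheric fissure without being joined there. In a slab, the hemispheres can hinge about the corpus callosum, and beyond its ends they separate entirely. Gyri that touched in the scanner may thus lie apart or shifted in the photograph. One smooth field would spread that jump into the adjacent tissue, which is exactly the tissue being sampled, while the overall match still looked excellent. Callosal thinning in motor neuron disease could even make the error differ between groups. Its size is uncertain, but the risk is credible at this tolerance.

The recommended mapping, held with fair confidence, is therefore piecewise and slice-to-volume. Each intact-face photograph should be masked into left and right hemispheres, with the fissure excluded. Each half should receive its own rigid placement in the MRI, initialised from slab order, followed by affine and gentle nonlinear refinement that includes bending out of plane. The halves should be constrained to agree only where tissue actually joins them, notably the corpus callosum, leaving the two cingulate gyri free to move independently.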